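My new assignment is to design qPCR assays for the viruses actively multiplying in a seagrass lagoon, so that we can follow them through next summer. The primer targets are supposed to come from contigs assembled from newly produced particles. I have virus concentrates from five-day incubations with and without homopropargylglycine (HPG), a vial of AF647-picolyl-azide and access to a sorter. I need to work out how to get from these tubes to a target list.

The decisive step is to click the concentrates for six hours, without oxygen, at only 0.1 µM dye. I can design primers only for viruses the sorter detects, and a routine half-hour reaction may leave many below threshold. The slower reaction can give brighter virions against less background, with DNA still suitable for sequencing.

After three filtered-PBS washes on 100 kDa units, I'll use argon-bubbled solutions to make fresh 250 µL reactions containing the dye, 0.5 mM CuSO₄, 2.5 mM THPTA and 25 mM each of aminoguanidine and sodium ascorbate. The tubes stay sealed, nearly full and dark at room temperature, since air would use up the Cu(I) catalyst.

Then I'll wash, counterstain with SYBR Gold, hold at 4 °C and sort within 12 hours against the equally treated no-HPG control. Freezing in liquid nitrogen, alkaline lysis and multiple displacement amplification will supply sequencing template.

Support for this exact duration is limited, so I'll also check 30-minute aliquots at identical settings. My target list will probably miss RNA viruses and genomes under 10 kb.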